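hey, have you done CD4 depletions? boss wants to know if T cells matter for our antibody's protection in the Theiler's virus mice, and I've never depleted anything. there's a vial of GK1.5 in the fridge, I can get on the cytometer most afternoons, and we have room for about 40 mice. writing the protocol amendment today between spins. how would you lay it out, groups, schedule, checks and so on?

I'd use four groups of eight infected mice: protective or control antibody, each with GK1.5 or rat IgG2b isotype. Use the remaining eight to pilot depletion.

1. Check the vial is unconjugated, azide-free and low-endotoxin. Budget roughly 25 mg for a month, or 50 mg for three.
2. Give 200 µg intraperitoneally three days and one day before infection, then weekly.
3. Bleed before infection and weekly, aiming for over 95% depletion. Stain CD3, CD8 and CD4 using RM4-4, which GK1.5 doesn't block.
4. Record weights, blinded clinical scores and endpoint CNS viral load, comparing antibody benefit with and without depletion.
5. Request three months' follow-up, since antibody alone can delay disease, making T cells look dispensable early. This may not hold for Theiler's, so check survivors for relapse.

Depletion can worsen disease, so specify humane endpoints. GK1.5 only tests CD4 cells, and CD8 cells matter for clearing Theiler's, so add an optional anti-CD8 follow-up (clone 2.43) to today's amendment.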